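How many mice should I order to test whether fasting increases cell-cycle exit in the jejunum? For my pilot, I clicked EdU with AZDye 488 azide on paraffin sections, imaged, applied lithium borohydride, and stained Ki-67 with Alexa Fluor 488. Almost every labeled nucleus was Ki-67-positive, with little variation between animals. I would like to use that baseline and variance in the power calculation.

Remeasure the pilot before choosing a sample size. Clicked AZDye 488 outlasts repeated borohydride treatment, unlike similar antibody dyes, so your Ki-67 image also contains EdU. That alone can produce near-total overlap and deceptively low variance.

On adjacent sections, put Ki-67 in far red. Alternatively, image green Ki-67, bleach it, check that it has vanished, and then click, which will still work. Recalculate each animal's Ki-67-negative share of EdU-positive nuclei, and base your power calculation on that mean and variance. The current values cannot tell you how many cells exited.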